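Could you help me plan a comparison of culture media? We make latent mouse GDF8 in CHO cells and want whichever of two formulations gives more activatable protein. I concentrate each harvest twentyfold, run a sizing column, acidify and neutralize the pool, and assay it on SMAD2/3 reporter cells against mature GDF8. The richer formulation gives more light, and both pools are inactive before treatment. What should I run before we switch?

First establish how much of each signal GASP1 blocks, since it selectively inhibits GDF8 and GDF11. Richer medium might increase secretion of latent host factors, which would also be silent until acidified and then dose-dependent. Evidence for such background is limited and comes from HEK293T cells, so check your CHO cultures directly.

1. Grow empty-vector cells in each formulation. Match the harvest volume, concentration factor and pooled fractions.
2. Incubate samples, mocks and buffer at pH 2.5 for one hour, then neutralize.
3. Assay non-saturating dilutions with and without 100 nM GASP1. Verify complete inhibition of a similar dose of mature GDF8.
4. Translate luminescence into GDF8 equivalents, subtract blocked from unblocked values, and multiply by the dilution factor. Dilutions should agree, and standard added to activated mock should be recovered.
5. Check that each resistant signal resembles its mock. Purify further if it dominates.
6. Put untreated pools on reporter cells transfected the previous day with TLL2, a protease that activates GDF8. Include mock, GASP1 and no-TLL2 wells. Efficiency may differ from acid.

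Choose the formulation yielding more GASP1-sensitive activity per starting volume.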